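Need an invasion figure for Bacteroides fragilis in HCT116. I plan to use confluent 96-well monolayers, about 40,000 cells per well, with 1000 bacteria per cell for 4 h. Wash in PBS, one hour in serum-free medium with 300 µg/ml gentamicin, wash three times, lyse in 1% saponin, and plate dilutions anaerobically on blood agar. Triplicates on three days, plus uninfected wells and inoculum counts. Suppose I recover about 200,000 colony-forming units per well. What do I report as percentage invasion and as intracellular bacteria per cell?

Let's start with the arithmetic. We add 40,000 × 1000, or 4 × 10^7 bacteria, and recover 2 × 10^5, which is 0.5% of the inoculum and 5 per cell. To call those intracellular, we need the bacteria outside the cells to have died.

So let's follow one stuck to the outside of an HCT116 cell. It spends four hours there, and even in air it probably survives, because B. fragilis is unusually aerotolerant. It holds on through the PBS wash, and then gentamicin arrives. To reach its ribosomes, the drug needs uptake driven by respiratory electron transport, which this anaerobe does not adequately provide, even with oxygen around. B. fragilis is intrinsically resistant, and Bacteroides bile esculin agar actually uses about 100 µg/ml gentamicin to select for it. An hour at 300 µg/ml should leave our bacterium alive. It stays attached through three more washes, tolerates the cholesterol-directed saponin, and forms a colony just as an internalised one would.

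Could such survivors be too few to matter? We need only one in 200 of the added bacteria to remain on the surface to explain the entire count. That is quite plausible for adhesion, and neither uninfected wells nor inoculum counts would reveal it.

We should therefore report 0.5% of the inoculum, or about 5 CFU per cell, as viable cell-associated bacteria. We cannot get an invasion figure from this protocol, and true invasion is probably much lower. To measure it, we need an agent that kills this strain, such as metronidazole under anaerobic conditions or meropenem. We must show that it reduces a cell-free suspension to well below the recovered count within the chosen exposure, and check that it spares internalised bacteria, since metronidazole in particular enters cells. Differential inside/outside immunostaining would give us an independent measure without relying on killing.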